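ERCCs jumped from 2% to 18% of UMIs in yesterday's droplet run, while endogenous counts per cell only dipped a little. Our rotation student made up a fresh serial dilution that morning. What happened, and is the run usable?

Most likely the spike-in was about ten times too concentrated, and the run is probably usable. The ratio of ERCC to endogenous UMIs went from 2:98 to 18:82, roughly an elevenfold rise, which fits one missed 1:10 step. At fixed sequencing depth, that would cost about 16% of your endogenous reads, consistent with the small dip.

Go through the tubes and calculations with the student, including which stock they started from. Then compare ERCC UMIs per empty droplet with an earlier run at similar depth. A roughly tenfold rise confirms that extra spike-in went in, and qPCR of the old and new dilutions can settle it if needed.

Provided genes per cell, mitochondrial fraction and cell recovery look normal, drop the ERCC rows before cell calling and normalisation, and carry on. Disable any fixed ERCC percentage filter, which would now discard good cells, and avoid spike-in normalisation across runs or absolute estimates based on the nominal concentration. Top up sequencing by about 20% only if you need the lost depth.

For future runs, make one checked batch of working dilution and freeze single-use aliquots at −80 °C.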